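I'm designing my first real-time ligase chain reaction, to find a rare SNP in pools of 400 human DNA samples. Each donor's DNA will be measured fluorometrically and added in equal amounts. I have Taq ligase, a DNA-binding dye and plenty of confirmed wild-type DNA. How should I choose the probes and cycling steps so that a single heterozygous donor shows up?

Underrepresenting that donor is the usual fear, but your measured, equal inputs address it.

The design does require a stop in each cycle to take a reading, and nothing switches the enzyme off meanwhile. Any such interval lets infrequent mistakes accumulate, and these matter greatly once each becomes a template.

Your stop is a hot hold that separates unligated probes. Even 5–10°C above their predicted melting temperatures, some probably pair just long enough to be ligated, making wild-type DNA look weakly positive. One heterozygote contributes only 0.125%, and ten seconds too many can move a detection limit from about 0.1% to nearly triple that. The numbers will vary by assay, but your carrier could easily be missed.

Build both probes and program around that hold. On each strand, pair a probe melting at 65–67°C with one at 69–70°C, keeping the product at least 10°C higher. After denaturation, ligate for about 6 seconds at 54°C. Read at the highest temperature that preserves the product duplex, for only as long as the cycler needs, perhaps 15–30 seconds. Finally, check that a 0.125% mixture crosses threshold more than three standard deviations ahead of the mean of about 25 wild-type samples.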